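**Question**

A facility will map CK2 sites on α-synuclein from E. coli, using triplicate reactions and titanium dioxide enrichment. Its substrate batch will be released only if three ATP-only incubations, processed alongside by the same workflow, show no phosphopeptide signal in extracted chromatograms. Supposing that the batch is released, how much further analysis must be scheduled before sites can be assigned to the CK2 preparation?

**Model answer**

Crediting every detection to a treatment is risky when untreated material can produce the same signal. Bacterial substrates sometimes do, giving sporadic phosphosites of uncertain origin that inflate target lists. Laboratories get mixed results, so each preparation needs checking.

For that error to arise, however, this batch must yield background in this workflow. The release condition is exactly that check: it is replicated, includes ATP, shares the processing and examines raw signal as well as identifications. A released batch has passed it.

No further background analysis needs scheduling. The facility should search the three kinase runs as usual, combine the peptides covering each residue, and assign reproducible, well-localised sites directly to the CK2 preparation, listing the negative release results beside them.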